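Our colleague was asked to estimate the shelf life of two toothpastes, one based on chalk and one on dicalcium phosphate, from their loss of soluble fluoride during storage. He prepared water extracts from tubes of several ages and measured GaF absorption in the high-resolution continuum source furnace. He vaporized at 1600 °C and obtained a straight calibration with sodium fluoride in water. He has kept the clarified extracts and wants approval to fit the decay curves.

Fitting these numbers could give the chalk paste too short a shelf life and the phosphate paste too long a one. At 1600 °C, dissolved calcium can depress recovery by around 20%, probably because it atomizes and binds fluorine as CaF. Phosphate contributes overlapping absorption that increases with temperature. A straight aqueous calibration reveals neither problem. The main repair is to vaporize only as hot as GaF formation requires.

1. On a zirconium-coated platform, pretreat palladium–zirconium modifier (5 µg palladium) and 30 µg gallium at 1100 °C. After cooling, inject 6 µL of extract, another 30 µg gallium and 20 µg sodium acetate.

2. Pyrolyze near 500 °C, since much fluorine escapes above 700 °C.

3. Step vaporization from 1000 to 1600 °C for a standard and both extracts. Select a temperature slightly beyond the maximum, normally 1300 °C. Test recovery with and without calcium and phosphate, because the evidence for the size of their effects is narrow.

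4. Look for the gallium line near 211.20 nm, which confirms an excess. Dense background structure suggests phosphate, which can still inflate results at 1300 °C. Any phosphate reference used for least-squares correction must be free of fluorine.

5. Dilute toward 0.1 mg/L fluoride, remembering that the gallium blank may be near 0.03 mg/L. Repeat blanks to catch carryover.

6. Spike a second portion with 0.1 mg/L at equal dilution, staying below about 0.4 mg/L. Using integrated absorbances, calculate c = c_added × (A_sample − A_blank)/(A_spiked − A_sample), and multiply by the dilution factor. Persistent phosphate structure calls for more dilution, as the spike cannot remove it.

7. Check identically prepared extracts with a fluoride electrode. Expect agreement only for free fluoride, since the electrode misses monofluorophosphate.

He can then fit the new concentrations against storage time and find where each curve crosses the product specification.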